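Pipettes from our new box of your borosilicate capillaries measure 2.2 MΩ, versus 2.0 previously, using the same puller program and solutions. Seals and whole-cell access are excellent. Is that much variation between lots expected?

Yes, a shift from 2.0 to 2.2 MΩ is well within normal variation. Small differences in wall thickness and diameter between lots slightly change how the glass heats and draws, and a 10% difference can just as easily appear from day to day with filament ageing or humidity. Even bath temperature matters, since resistance rises by roughly 2% for each degree of cooling.

With excellent seals and access, I would keep the program as it is and use the new box. Any effect on series resistance will be small compared with the usual differences between cells, and your normal compensation will take care of it.

If you particularly want 2.0 MΩ again, lower the heat or velocity on the final pulling step slightly, changing one setting at a time and measuring four or five pipettes before adjusting further. If you fire-polish, a slightly lighter polish may be all it takes.

On a puller with a ramp test, it is useful to run one whenever you open a new lot and note the value alongside the lot number, so that you can tell a change in glass from gradual filament drift. Retuning only becomes worthwhile if resistances move outside your working range or the two pipettes from a single pull become consistently mismatched.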